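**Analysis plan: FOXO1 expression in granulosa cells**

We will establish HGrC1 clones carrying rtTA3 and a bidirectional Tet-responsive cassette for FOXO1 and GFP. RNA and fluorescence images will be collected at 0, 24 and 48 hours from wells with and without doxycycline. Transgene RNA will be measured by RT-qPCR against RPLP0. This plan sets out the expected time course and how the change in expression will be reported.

**Expectation.** We predict high expression at time zero and little further gain. HGrC1 expresses tTA as part of its immortalization system, and tTA activates our promoter until doxycycline replaces it with rtTA3. A forecast based only on the vector would miss this. Continuous expression has been reported in this host, but the flat response remains an inference.

**Host checks.** Parental cells will receive a Tet-responsive reporter lacking rtTA, with strong, drug-suppressed signal taken as evidence of tTA. We will also count treated and untreated parental cells, because doxycycline may turn down their immortalizing genes.

**Calculation.** ΔCt will be transgene Ct minus RPLP0 Ct, and induction will be 2^(untreated ΔCt − treated ΔCt). Every ratio will appear beside baseline ΔCt and GFP intensity. Ratios near one will suggest prior activation when transcript is abundant, and failed delivery or activation when it is scarce.

**Decision.** If untreated expression is already high, we will treat the cassette as constitutive and compare several FOXO1 clones with GFP-only clones selected in the same way.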